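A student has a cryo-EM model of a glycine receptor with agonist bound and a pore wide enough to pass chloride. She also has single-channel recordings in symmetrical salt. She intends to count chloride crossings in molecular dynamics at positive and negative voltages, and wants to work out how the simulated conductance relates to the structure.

An open pore in a cryo-EM model does not guarantee open extracellular entrances. Ions cross both in series, so approximately 1/G = 1/G(entrances) + 1/G(pore). Restraining deposited coordinates preserves any entrance constriction, which can reduce influx severalfold and mimic rectification.

The entrances must therefore relax first. Because this takes hundreds of nanoseconds, simulate about 1 µs without backbone restraints or voltage. Because voltage can distort the protein, then restrain its backbone to two or more late, still-open snapshots for counting crossings. Support comes from one cation channel, so check both polarities against recordings.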